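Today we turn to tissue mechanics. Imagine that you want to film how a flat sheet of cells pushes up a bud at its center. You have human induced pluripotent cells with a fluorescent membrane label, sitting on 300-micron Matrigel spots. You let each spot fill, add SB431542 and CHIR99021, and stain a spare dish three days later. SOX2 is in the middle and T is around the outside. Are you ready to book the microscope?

Change your starting time first. Filled spots mostly swell into domes, and a dome usually gives you that very same stain. The markers tell you about fate, but they cannot predict a bud. So add the two compounds while most spots are at least about half covered and you can still see bare matrix. If you miss that window, seed again with fewer cells. On day three, look from the side for a local peak on a flat base. This advice rests mainly on one cell line, so keep a filled dish alongside to check it in yours.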